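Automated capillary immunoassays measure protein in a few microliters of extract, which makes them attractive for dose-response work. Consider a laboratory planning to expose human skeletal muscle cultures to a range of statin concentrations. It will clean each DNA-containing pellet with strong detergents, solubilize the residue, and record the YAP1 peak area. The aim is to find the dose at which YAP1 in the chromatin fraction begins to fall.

The quality of this curve is decided before the instrument is loaded. YAP1 leaves the DNA pellet of human muscle cells during RIPA extraction, so even untreated cultures can give a peak too small to reveal a decline. The remedy is to treat the cells, while still whole, with the cleavable crosslinker DSP.

Each rinsed 10 cm dish receives 1 mM DSP in 6 mL PBS. After 30 minutes at room temperature, 180 µL of 1 M Tris pH 8.0 is added for a 15-minute quench. A dish without DSP is processed alongside.

Cells are then extracted in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, supplemented with 6 M guanidine hydrochloride and with RNase and protease inhibitors. Most protein dissolves, while YAP1 remains. The residue is sedimented at 15,000 × g for 10 minutes and rinsed in five changes of 400 µL PBS.

A loadable extract is made by sonication in 100 µL of the buffer lacking guanidine, digestion with micrococcal nuclease and 2 mM CaCl₂ (30 minutes, 37°C), and centrifugation (20,000 × g, 30 minutes). DTT in the sample buffer severs the crosslinks. Because only about half the retained YAP1 enters the supernatant, both fractions should also be examined on a conventional blot.

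The peak may include YAP1 that was merely trapped, so conclusions about binding require a nuclease-free mock digest and ChIP-qPCR. Nuclear exit is a simpler question, answered in several cell types by routine fractionation. Since laboratories report differing recoveries, those fractions are compared with immunofluorescence, and DSP is worth trying when plainly nuclear YAP1 is scored as soluble.

For the statin series, crosslink at every dose, including vehicle, and plot retained YAP1 from equal cell inputs against concentration.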